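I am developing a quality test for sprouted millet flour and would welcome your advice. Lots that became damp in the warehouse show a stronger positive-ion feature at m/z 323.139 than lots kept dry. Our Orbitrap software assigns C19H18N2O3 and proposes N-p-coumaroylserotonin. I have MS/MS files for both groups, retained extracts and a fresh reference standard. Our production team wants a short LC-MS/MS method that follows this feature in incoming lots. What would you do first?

I would first open the flour's MS/MS spectrum and look between m/z 130 and 165. The acyl fragment there determines which transition will work, and everything else follows from it.

An oxygen can sit on either side of the amide bond without altering the precursor. Beer made with Fusarium culmorum-infected barley malt illustrates the risk. Its feature at this mass can rise with serotonin and broadly resemble coumaroylserotonin, yet yield cinnamoyl at 131.050 in place of coumaroyl at 147.044, because the extra oxygen is on the amine. Tuning on your standard would leave you blind to such an isomer. That assignment has a slim evidence base, and millet could well contain real coumaroylserotonin.

Calculate the neutral amine as 323.139 minus the acyl ion. Coumaroyl at 147.044 leaves serotonin, 176.095. Caffeoyl at 163.039 leaves tryptamine, 160.100. Cinnamoyl at 131.049 leaves 192.090, which fits oxygenated serotonin or an isomer.

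Next, set the quantifier to whichever acyl ion the flour gives, and choose qualifiers from the same spectrum. For cinnamoyl, that means 323.1 → 131.05, with 103.05 and 77.04 as candidates. Adjust collision energies on a damp-lot extract, and record 147.04 as well until development is finished.

Then look for other precursors that yield your acyl ion. A compound at 307.144 with products at 131.050 and 177.103, for example, would be consistent with cinnamoylserotonin and would support a cinnamoyl family.

After that, inject the extract with and without added standard. Coelution and matching fragments support the software's proposal. Two peaks with different acyl ions refute it. Also verify that your chosen signals line up in time with the Orbitrap feature and still distinguish damp lots from dry ones.

Give production concentrations only if a standard matches. For a cinnamoyl result, give relative responses for a putative oxygenated cinnamoyl-serotonin derivative, leaving the oxygen positions unstated.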